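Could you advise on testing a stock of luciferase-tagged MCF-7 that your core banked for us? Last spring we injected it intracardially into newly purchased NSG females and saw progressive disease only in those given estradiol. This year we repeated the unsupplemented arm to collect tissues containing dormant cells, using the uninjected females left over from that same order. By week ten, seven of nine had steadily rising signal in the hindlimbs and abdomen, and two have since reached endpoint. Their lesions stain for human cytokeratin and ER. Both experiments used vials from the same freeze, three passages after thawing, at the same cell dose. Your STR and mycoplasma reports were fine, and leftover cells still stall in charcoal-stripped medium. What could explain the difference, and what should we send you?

The likeliest explanation is the age of the mice. Females left over from last spring's order would have been around a year old at injection, and aged hosts can support widespread outgrowth of ER+ cells that need estradiol in young ones. This can happen even without ovaries, though it varies by line and needs confirming for MCF-7. Aging females can also enter persistent estrus or develop ovarian cysts, giving sustained estrogen exposure without supplementation.

Next I would consider unintended estrogen, from caging or equipment shared with supplemented mice, mixed-up water bottles or a change of diet. Check the husbandry records and separate any shared supplies. A change in the stock is least likely, given the matched freeze and passage, clean reports and continued arrest in stripped medium.

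You don't need to send more cells yet. Please send birth and injection dates, imaging curves from both experiments including day zero, and the diet and housing history. Meanwhile, take daily vaginal smears from the survivors for about two weeks, alongside a few young females in the same room. At necropsy, weigh the uterus, fix the ovaries, and save serum plus fixed and viably frozen lesions. Persistent cornification only in the older mice suggests their own ovaries, whereas finding it at both ages suggests an outside source. Small uteri and unstimulated smears favor aged tissue itself. Routine estradiol ELISAs are unreliable at these levels.

The deciding experiment is to inject one cell preparation into unsupplemented young, older intact and older ovariectomized females on the same day, about eight each plus spares for age-related deaths, and follow them for at least ten weeks. Include a few young mice on estradiol as positive controls. Similar growth in both older groups means the ovaries are not responsible, although estrogen made elsewhere could still contribute. If the young unsupplemented mice also progress, send us your working culture and frozen lesions to compare with a banked vial.

For dormant tissue, return to mice of last spring's age, with ovariectomy as a fallback. Don't count on ovariectomy to restore dormancy in old mice. Keep this cohort's tissues too, since they could be useful for studying escape from dormancy.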